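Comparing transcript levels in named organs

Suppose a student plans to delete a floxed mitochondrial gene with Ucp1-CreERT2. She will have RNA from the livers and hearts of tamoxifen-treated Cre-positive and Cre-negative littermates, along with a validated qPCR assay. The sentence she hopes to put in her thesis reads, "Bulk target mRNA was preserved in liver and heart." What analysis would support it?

The samples she has planned are sufficient. An organ panel falls short when it is used to claim that deletion occurs nowhere but brown fat. This driver, combined with the Ai9 reporter, can mark a small fraction of choroid plexus cells, and such a panel can leave that tissue out. Deletion of a floxed target in those cells has not been established, but the site would need naming in any account of specificity.

Her sentence concerns only bulk mRNA in two organs, and she will measure both directly. For each sample, she should subtract the Ct of a stable reference gene from the target Ct. Within each organ, she then subtracts the Cre-negative mean from the Cre-positive mean to obtain ΔΔCt. With efficiencies near 100%, relative expression is 2^(−ΔΔCt). A ratio near one, with a confidence interval narrow enough to exclude a meaningful drop, supports her statement.

A reporter cross would add breeding time without helping to answer this question. She should run the qPCR and report the result for each organ.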